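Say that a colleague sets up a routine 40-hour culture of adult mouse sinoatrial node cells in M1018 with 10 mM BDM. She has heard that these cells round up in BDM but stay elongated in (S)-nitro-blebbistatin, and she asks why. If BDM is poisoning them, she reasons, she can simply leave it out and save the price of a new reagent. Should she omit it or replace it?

The reason for the difference between the drugs is not established, but enough is known to make her choice. In M1018, these cells shorten and round up by 40 hours with no drug, just as they do in BDM. Omitting BDM therefore will not rescue them, whereas 20 µM (S)-nitro-blebbistatin maintains both length and spindle shape.

Some labs do report good preservation in BDM. Isolation, culture conditions, dose or scoring might account for the disagreement, though none has been shown to, so she should check her own preparation as follows.

1. Make M1018 at 10.7 g/L with 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine and 10% fetal bovine serum.
2. Split each of three isolations into portions receiving no drug, 10 mM BDM or 20 µM (S)-nitro-blebbistatin, and plate them on laminin.
3. After four hours at 37°C in 5% CO2, change to serum-free medium, keeping each drug treatment the same.
4. Image wide, randomly chosen fields at 0 and 40 hours. Searching for healthy cells would mislead her, since a few look fresh even when the rest of a BDM dish has rounded.
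5. Work out the spindle percentage as 100 × elongated cells / all cells, with rounded cells in the total. Trace each cell's midline for length, and count cells per field to reveal any loss from the dish.

If BDM holds her cells well and matches the alternative, she can stay with it after confirming function. If all three groups deteriorate, she should examine her isolation, medium and doses. If the nitro compound comes out ahead, or she cannot run the comparison, it becomes her routine additive.

She should order (S)-nitro-blebbistatin, plan on using it at 20 µM, and wash it out before any functional measurement.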